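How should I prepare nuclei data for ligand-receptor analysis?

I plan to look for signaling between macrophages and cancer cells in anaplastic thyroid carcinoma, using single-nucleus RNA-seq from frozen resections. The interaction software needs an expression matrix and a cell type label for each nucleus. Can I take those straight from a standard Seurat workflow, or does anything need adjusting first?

Standard workflows drop nuclei above about 5% mitochondrial counts, and here that could remove one of your two signaling partners. In some anaplastic thyroid tumors, the bulk of the nuclei sit in a high-mitochondrial cluster despite good RNA quality. It includes microenvironment nuclei and epithelial-derived ones that are most likely the cancer. Your software cannot score interactions for a population it never receives.

Start with tissue whose RNA integrity number is 7 or better, and deal with ambient RNA and doublets. Leave the count and gene filters alone, but move the mitochondrial filter to 50%. There is no head-to-head comparison with stricter settings, but this one does keep the cluster. Run SCTransform with mitochondrial percentage regressed out, cluster, and then subcluster the high-mitochondrial group.

Base each label on several markers. Stray thyroglobulin RNA can make other nuclei look thyroid-derived, and anaplastic cells can pass for fibroblasts, so you could credit a ligand to the wrong sender. Throw out only gene-poor, intron-poor profiles without a lineage, and give the software all remaining nuclei under their lineage labels.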